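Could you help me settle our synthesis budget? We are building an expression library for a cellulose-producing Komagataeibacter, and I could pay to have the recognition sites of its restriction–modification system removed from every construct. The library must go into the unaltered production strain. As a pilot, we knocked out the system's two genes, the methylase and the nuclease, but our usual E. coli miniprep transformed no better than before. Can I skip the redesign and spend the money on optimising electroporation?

A transformation count reflects every barrier in the recipient, and removing a methylase can change which barriers are expressed. Your knockout may have derepressed a nuclease that destroys Dcm-methylated minipreps. In that case, site removal could still help the production strain greatly. Nobody knows how common this is, so test before allocating the money.

First, disable just the system's nuclease, leaving methylation intact. Transform this strain, the production strain and your knockout with one construct prepared from three hosts: E. coli, the production strain and the knockout.

Base the purchase on transformants per microgram in the nuclease-only mutant divided by those in the production strain, using unprotected DNA. Compute the interval from replicate log efficiencies. A large ratio that falls towards one with production-strain DNA supports removing the sites. Only a ratio tightly around one justifies calling them unimportant for that construct.

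Next, explain the pilot. Suspect a substitute barrier if the knockout strongly favours its own DNA over production-strain DNA. Expressing the methylase while growing its competent cells should then improve transformation over an empty-vector control with methylated DNA, but not with its own.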